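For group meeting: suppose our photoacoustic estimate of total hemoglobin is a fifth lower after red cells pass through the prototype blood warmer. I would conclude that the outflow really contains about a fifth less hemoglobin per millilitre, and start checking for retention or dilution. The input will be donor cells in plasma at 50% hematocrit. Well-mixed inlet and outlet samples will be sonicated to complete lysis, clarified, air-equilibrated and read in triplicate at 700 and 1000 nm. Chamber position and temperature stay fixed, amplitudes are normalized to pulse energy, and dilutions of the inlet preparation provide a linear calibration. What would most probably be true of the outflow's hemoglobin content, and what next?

The first thing I would ask is whether the warmer could change the signal without changing the amount of hemoglobin. In whole blood, hemolysis, aggregation and altered cell shape could all affect scattering or the acoustic response. But you lyse both samples completely and clarify them, so those differences are erased before the measurement. Hemoglobin released inside the warmer still gets counted.

Oxygenation comes next, because deoxyhemoglobin absorbs much more strongly than oxyhemoglobin at 700 nm. Air equilibration should bring both lysates to nearly the same saturation. Oxidation would survive that step, but methemoglobin absorbs more than oxyhemoglobin at both of your wavelengths, so it would tend to raise the amplitudes and is a poor explanation for an apparent loss.

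Then there is the conversion of absorbed light into pressure, which depends on temperature and composition. Temperature, geometry and pulse energy are controlled. Water contributes at 1000 nm, and protein concentration affects the thermoelastic response, but your dilution series shows that the overall response is linear in this material. I see little room there for an error of a fifth.

Could heat precipitate hemoglobin that you then discard during clarification? Losing that much would require severe overheating, well beyond normal warmer temperatures, and I would expect obvious coagulum or a large colored pellet. Nothing you describe suggests that.

So the outflow most probably does contain about a fifth less hemoglobin per millilitre, and I would be fairly confident presenting it that way. Go ahead with checking retention and dilution. A balance of volume and total hemoglobin across inlet, outlet and a final circuit rinse should separate them. Residual priming fluid or a leak would lower the concentration while preserving the total hemoglobin delivered, whereas retention would leave the missing hemoglobin in the device.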